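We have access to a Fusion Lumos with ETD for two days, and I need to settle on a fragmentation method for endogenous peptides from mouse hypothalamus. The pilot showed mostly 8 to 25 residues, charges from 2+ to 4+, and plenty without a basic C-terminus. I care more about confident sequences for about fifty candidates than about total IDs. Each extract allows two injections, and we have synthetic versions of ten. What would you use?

I would use EThcD as the main method, with HCD alongside it, both read in the Orbitrap. EThcD gives complementary c/z and b/y ions without needing a basic C-terminus, but is less efficient for 2+ precursors, where HCD often wins.

1. Spend the first half day on the synthetics, testing each charge state. Compare HCD at NCE 12, 17, 22, 27, 32 and 37 with EThcD at 20, 25 and 30% supplemental activation, using calibrated charge-dependent reaction times. The low HCD settings matter when a peptide's charge exceeds its count of Arg, Lys and His, because the spare proton makes the backbone cleave easily. Short 3+ ions of this kind may do best in the mid-teens, though the optimum needs checking on your Lumos. Judge by bond coverage rather than search score.

2. Use the first injection for DDA with your candidates on a priority inclusion list, acquiring paired HCD and EThcD scans. Start at 30,000 resolution with 1.2 m/z isolation, allowing about 100 ms for HCD and 200 ms for EThcD.

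3. Make the second a scheduled, targeted run on whatever remains ambiguous, using each peptide's best charge state, method and energy. For weak 2+ ions that mostly undergo charge reduction, fall back on stepped HCD with longer fills.

Search without enzyme specificity, allowing C-terminal amidation, pyroglutamate, N-terminal acetylation and methionine oxidation. Confirm your ten against synthetic spectra and retention times, and leave Leu/Ile unresolved unless the precursor protein or diagnostic w ions settle it.

Check the ETD reagent signal and calibration beforehand, and run blanks after the synthetics, because carryover can look exactly like confirmation.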